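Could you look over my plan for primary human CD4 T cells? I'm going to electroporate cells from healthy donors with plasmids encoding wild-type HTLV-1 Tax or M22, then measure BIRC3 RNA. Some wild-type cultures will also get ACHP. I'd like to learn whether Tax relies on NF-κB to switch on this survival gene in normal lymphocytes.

Ordinarily you would trust agreement between mutant and inhibitor, but both can simply leave too little Tax. That protein loss is established in transfected Jurkat cells. Results aren't uniform across labs, and primary cells need their own check, so blot Tax alongside each donor's RNA.

If it is plainly present and undiminished, proceed normally. If it is reduced, I'd try stepping down wild-type plasmid without drug, balancing DNA with empty vector. Compare BIRC3 at equivalent Tax protein. If you can't get a match that still induces BIRC3, report that reduced signaling, reduced Tax or both could be responsible.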